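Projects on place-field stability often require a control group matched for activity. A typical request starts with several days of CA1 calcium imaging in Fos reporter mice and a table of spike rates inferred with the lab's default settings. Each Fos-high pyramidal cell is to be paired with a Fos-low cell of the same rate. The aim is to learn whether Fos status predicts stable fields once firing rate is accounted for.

The label defining these groups also tracks how much fluorescence a spike produces. In slices, Fos-induced CA1 pyramidal cells have smaller spike-evoked transients despite comparable kinetics and intrinsic electrophysiology. Default inference probably undercounts them, so the Fos-high member of an apparently matched pair likely fires more, or in another pattern.

1. Image neighbouring cells of each type during current-clamp trains and bursts of known spike count, with the project's indicator and expression method. Existing evidence is too limited to supply a correction or guarantee the direction.
2. Compute g as Fos-high divided by Fos-low integrated ΔF/F per spike, because this measures the mismatch in scale.
3. If responses are roughly linear, divide each Fos-high cell's integrated ΔF/F per second by g, then pair it against unadjusted Fos-low values. This is the essential step, since leftover firing differences could masquerade as an effect of Fos status.
4. Repeat the pairing across the range of g among animals and spike counts, so that the stability result reflects that uncertainty.
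5. Without calibration, call the pairs "matched for calcium signal", because equal firing has not been shown.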